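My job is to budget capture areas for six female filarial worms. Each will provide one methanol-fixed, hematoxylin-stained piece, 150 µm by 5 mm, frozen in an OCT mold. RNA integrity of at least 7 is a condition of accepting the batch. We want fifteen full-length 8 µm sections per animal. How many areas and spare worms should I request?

Poor starting RNA would be the usual reason for spares, but the acceptance rule covers that.

My count really rests on a long, thin body lying level inside an opaque support. Such bodies can harden in place slightly inclined, however true the support's face, and lose usable depth in proportion to their length. I'd get about 18 complete sections when level, 13 at half a degree and eight at 1°. Extra worms could all miss the target too.

I'll therefore schedule re-embedding, rather than trust the mold bottom. I'll cut a plain OCT bed flat on the chuck, lock the head, mark the rotation, and lay down the cold piece, cleaned of old OCT. It gets frozen under chilled OCT, reseated at the mark with the head retracted, and equilibrated. Provisionally I'll request one area per worm, subject to a rehearsal fitting the sections without overlapping OCT. Because evidence on RNA safety is thin, I also want spares for integrity tests with and without re-embedding, pooling two or three pieces per extraction.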